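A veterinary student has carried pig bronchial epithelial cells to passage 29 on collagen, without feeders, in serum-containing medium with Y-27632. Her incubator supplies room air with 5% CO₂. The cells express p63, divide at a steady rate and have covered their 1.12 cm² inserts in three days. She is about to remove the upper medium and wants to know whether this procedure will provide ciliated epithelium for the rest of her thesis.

**1. What would she get wrong by declaring success today?**

She would be treating confluence as proof of a lasting epithelium. Cells expanded this long in ambient oxygen nearly always round up and lift off within about a fortnight at air-liquid interface. Their division rate, appearance and p63 give no hint of it. The deciding factor is oxygen during expansion, so neither low oxygen nor Y-27632 during differentiation rescues them. The reason remains unknown.

**2. How should she produce the cultures instead?**

She should begin a new isolate and hold it at 2% O₂ throughout expansion, with 5% CO₂, balance nitrogen, humidity and a temperature of 37 °C. The cells need collagen I and 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. She should freeze stocks regularly and accept uneven morphology until passages 10 to 13.

Each insert receives 200,000 cells/cm², or 224,000 cells. Once they are confluent, after two to four days, she should supply differentiation medium only from underneath and differentiate them in ambient oxygen. Air suits this phase because hypoxia can suppress ciliation. Y-27632 must remain, as late-passage sheets generally become patchy without it.

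**3. How will she know that it has worked?**

She should monitor each donor's inserts at the intended passage for no less than three weeks, with and without inhibitor. Resistance equals (sample ohms − blank ohms) × 1.12 cm², so a reading 900 Ω above the blank would mean about 1,000 Ω·cm². Successful cultures can stay above that level, while failing ones typically sink to baseline by day 14. Cilia and mucins each need their own stain and will be sparser than at early passage. Her own check is essential, because the approach has little replication and late cultures vary.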